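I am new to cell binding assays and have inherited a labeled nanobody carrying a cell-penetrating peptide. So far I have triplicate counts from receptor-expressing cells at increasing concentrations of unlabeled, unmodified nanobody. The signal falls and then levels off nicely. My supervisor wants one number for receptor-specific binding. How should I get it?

You need another plate before you can give that number. The plateau shows that your blocker has removed what it can, but that may include nonspecific binding to cells, even though the blocker has no peptide. The fall is therefore not even a dependable minimum.

1. Plate your line beside a receptor-negative one, preferably its knockout. Give each tracer alone and tracer plus blocker. The blocked negative wells are the essential addition.
2. Keep cell amount, concentrations, duration and temperature equal. At 37 °C, use a cold acid wash to distinguish surface from internal signal.
3. Repeat with peptide-free tracer, expecting nearly complete blocking and little binding to negative cells.
4. Using percentages of added label, report (positive total − positive blocked) − (negative total − negative blocked), with all four errors propagated.
5. Check that the blocked values agree. If positive cells stay higher, extend your titration to both lines and label the number approximate.

This adjustment comes from sparse evidence and awaits validation. Should your negative cells show no drop, ordinary subtraction will do.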